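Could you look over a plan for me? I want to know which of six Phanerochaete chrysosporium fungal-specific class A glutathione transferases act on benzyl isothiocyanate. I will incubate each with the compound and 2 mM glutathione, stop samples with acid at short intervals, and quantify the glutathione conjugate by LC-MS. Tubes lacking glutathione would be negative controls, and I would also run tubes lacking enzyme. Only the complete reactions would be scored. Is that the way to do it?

Your peak arises when glutathione adds to the isothiocyanate and the instrument detects the joined molecule. A tube without glutathione cannot make that product, so it is a sound negative control.

The situation is different when these enzymes are tested on 4-methylumbelliferyl acetate. There the signal is a released fluorophore, which they can produce slowly without glutathione, and adding glutathione leaves some isoforms undetectable. That assay has to be scored both ways against separate blanks. Since you are measuring the adduct itself, there is no glutathione-free activity for you to miss.

I would run it as you propose:

1. Keep buffer, temperature and sampling times identical across tubes.
2. Use the glutathione-free tubes to reveal carryover or interfering peaks.
3. Measure spontaneous conjugation in the enzyme-free tubes, since isothiocyanates react readily with thiols.
4. Calibrate with a conjugate standard, fit the early linear part of each time course, and subtract the spontaneous rate.

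Go ahead and score the complete reactions, counting as active each isoform that clearly outpaces the enzyme-free tubes.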